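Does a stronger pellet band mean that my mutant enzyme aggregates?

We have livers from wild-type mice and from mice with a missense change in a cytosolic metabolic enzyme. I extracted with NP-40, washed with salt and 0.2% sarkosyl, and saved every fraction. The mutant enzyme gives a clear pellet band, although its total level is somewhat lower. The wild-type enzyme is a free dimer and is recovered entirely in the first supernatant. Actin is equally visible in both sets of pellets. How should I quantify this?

A detergent-insoluble pellet collects whatever is still large enough to sediment, including aggregates, surviving cytoskeleton and proteins attached to that cytoskeleton. For a target that normally binds filaments, the functional pool can dominate the band, which may even weaken as aggregation rises. Such targets need a harsher preparation, verified to clear the binding partner while retaining a known aggregate.

Your enzyme is normally a free dimer, and the wild type stays out of the pellet despite the actin there. It has no normal insoluble pool to confuse the comparison, so the standard analysis applies.

1. Run the total, supernatant and pellet from each liver, recording what share of each fraction you load. Put both genotypes on every blot.
2. Check with serial dilutions that the signal is proportional to the amount loaded, and subtract the local background.
3. Scale each band up to its whole fraction. If you loaded a tenth of the pellet, for example, multiply its signal by ten.
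4. Calculate the insoluble fraction as scaled pellet signal divided by scaled total signal. This matters most in your case, because the genotypes contain different amounts of enzyme.
5. Confirm that supernatant and pellet roughly add up to the total. If much is missing, look in the saved washes and check that the pellet dissolved fully.
6. Compare genotypes using one value per mouse, and show the individual values with the estimated difference. Record absent bands as below the detection limit, and avoid calculating a fold change against them.

A reproducibly higher fraction means that the mutation makes the enzyme more detergent-insoluble, which you can reasonably read as evidence of aggregation. Keep your current washes. Stronger ones might dissolve part of the material you want to measure.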